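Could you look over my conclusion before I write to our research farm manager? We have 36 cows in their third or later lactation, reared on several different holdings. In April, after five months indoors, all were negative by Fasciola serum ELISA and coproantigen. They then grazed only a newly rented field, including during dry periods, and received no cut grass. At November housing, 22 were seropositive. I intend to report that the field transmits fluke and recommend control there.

Your conclusion holds, and the April results are what secure it. With cows of this age, I would normally ask whether an untreated infection from their rearing years was still sustaining antibodies, as it apparently can in much of a herd. Yours were negative on both tests after five months inside, ample time for an earlier infection to show. They then seroconverted with only one source of fresh grass. I would proceed as follows.

1. Report that transmission occurred on the rented field this season. Include the paired results and grazing dates. No further sampling is needed to locate the source.

2. Walk the field with the manager, and fence or avoid wet hollows and ditch edges, particularly in late summer and autumn. Do so even if you find no snails, since they are easily missed.

3. Have the herd vet treat the group, matching timing to the fluke stages the product kills and respecting milk restrictions.

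4. Track bulk milk antibodies, allowing roughly six months after effective treatment for individual responses to fade.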